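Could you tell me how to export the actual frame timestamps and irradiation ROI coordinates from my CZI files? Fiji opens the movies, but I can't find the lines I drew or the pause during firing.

Both are usually stored in the CZI, and Bio-Formats is the easiest way to get them. In Fiji, open the file with the Bio-Formats Importer from the Plugins menu and tick "Display metadata", "Display OME-XML metadata" and "Display ROIs", with ROIs going to the ROI Manager.

For timestamps, look for DeltaT in the OME-XML Plane entries, normally in seconds. Ignore the single frame interval in Image Properties, which hides the pause. To export the times, run this in the script editor as an ImageJ macro and save the Results table as CSV:

```
run("Bio-Formats Macro Extensions");
Ext.setId(File.openDialog("Choose CZI"));
Ext.getImageCount(n);
run("Clear Results");
for (i = 0; i < n; i++) {
    Ext.getZCTCoords(i, z, c, t);
    Ext.getPlaneTimingDeltaT(dt, i);
    setResult("Frame", i, t + 1);
    setResult("Channel", i, c + 1);
    setResult("Seconds", i, dt);
}
updateResults();
Ext.close();
```

This reads the first series, so add Ext.setSeries after Ext.setId for other positions. Firing should show as one longer gap after your baseline frames. If baseline and recovery were separate blocks or files, their clocks may restart, so align them by acquisition start time.

If your lines appear in the ROI Manager, save them from its More menu, where List also gives positions and sizes. If they don't, use the Python package czifile, whose CziFile(path).metadata() returns the full XML, and search it for "Bleach", "Region" and "Layers". Field names and units vary with ZEN version, so overlay the coordinates on a movie with an obvious stripe before processing a batch.

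Should anything still be missing, open the original in ZEN on the acquisition computer, where Reuse normally restores the bleach regions and the Mean ROI table gives frame times. Use untouched originals, since exports can lose this information. Set time zero to the recorded bleach event if there is one. Otherwise use the first frame after firing and report the gap, because fast recruitment will already have begun.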